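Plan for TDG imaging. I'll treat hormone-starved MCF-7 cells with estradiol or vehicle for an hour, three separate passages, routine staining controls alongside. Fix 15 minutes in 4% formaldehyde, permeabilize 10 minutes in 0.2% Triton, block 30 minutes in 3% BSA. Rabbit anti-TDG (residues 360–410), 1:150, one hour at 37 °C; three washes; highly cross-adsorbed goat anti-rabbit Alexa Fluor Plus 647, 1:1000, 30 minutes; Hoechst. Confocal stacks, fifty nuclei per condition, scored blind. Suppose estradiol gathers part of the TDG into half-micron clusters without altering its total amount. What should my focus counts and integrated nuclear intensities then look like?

Residues 360–410 lie in TDG's disordered C-terminal tail, a region that could take part in the contacts that form clusters. If clustering hid the epitope, or fixation made the clusters too dense for antibody to enter, I would undercount foci and could mistake reduced staining for loss of protein.

For that to change the result, most epitopes in a cluster would have to be inaccessible. Contacts between disordered regions are generally loose and partial, and a fifty-residue tail is unlikely to be covered on every molecule. Antibody has only about 250 nm to travel to a cluster's centre, with an hour at 37 °C after Triton to do it. Modest masking would also have little effect on the total. If a tenth of the TDG clustered and stained 30% less efficiently, integrated intensity would fall by just 3%, probably less than the variation between coverslips.

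The clusters should be easy to see. A half-micron sphere occupies about 0.065 µm³, so a hundred would fill roughly 1% of a 700 µm³ nucleus. Putting a tenth of the TDG into that volume would give roughly tenfold enrichment. Optical blur, especially along z, will reduce the contrast, but they should still stand out at a lateral resolution near 0.3 µm with a high-aperture objective.

I'll count in three dimensions with one threshold, sum unsaturated, background-subtracted signal over each whole Hoechst-defined nucleus, and compare conditions using the three passage means.

Estradiol should give clearly more foci per nucleus than vehicle, with a somewhat dimmer diffuse pool between them. Integrated nuclear intensity should stay about the same, because the signal gained by the foci comes from the surrounding nucleoplasm.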